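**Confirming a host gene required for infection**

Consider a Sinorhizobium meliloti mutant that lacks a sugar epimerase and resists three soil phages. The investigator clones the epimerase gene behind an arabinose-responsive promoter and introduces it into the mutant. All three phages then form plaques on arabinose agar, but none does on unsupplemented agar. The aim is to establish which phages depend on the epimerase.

Induction changes both expression and sugar supply. The sugar alone may restore infection, even where no bypass is known and measured polysaccharide does not recover. Whether it does so must be tested for each strain and phage.

Plate dilutions of each phage on the wild type, empty-vector mutant and complemented mutant, with and without arabinose. Divide titers by the wild-type titer on matching medium. Credit the epimerase only with the gain over the empty-vector mutant on arabinose. Where both are equally sensitive, repeat using a native promoter or non-sugar inducer.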